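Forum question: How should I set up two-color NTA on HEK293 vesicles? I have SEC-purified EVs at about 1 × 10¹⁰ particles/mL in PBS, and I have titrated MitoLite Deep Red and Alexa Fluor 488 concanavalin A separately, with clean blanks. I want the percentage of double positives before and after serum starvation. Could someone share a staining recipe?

Best answer: People usually make one dye cocktail, reasoning that a lectin and a mitochondrial probe won't compete. Unfortunately, ConA in that cocktail can wipe out nearly all your MitoLite counts, and separate titrations won't warn you.

Stagger the additions. Mix 10 µL of EVs with 1 µL of MitoLite working solution and leave them in the dark at room temperature. Try an hour, as the best interval isn't known. Add 1 µL of ConA with no wash. At roughly two hours from the start, bring to 1 mL with PBS and read scatter and both colors.

Before the starvation series, split one prep into unstained, MitoLite-only, ConA-only, cocktail and staggered tubes, matching volumes, concentrations and time in each dye. For both channels, calculate:

Retention = (fluorescent/scatter with both dyes) ÷ (fluorescent/scatter with that dye alone).

Staggering should keep about two thirds or more, though the evidence is narrow, so trust your own controls. If you lose more than replicate noise explains, delay ConA further or use less. Finally, quote double positives against each channel separately, because those totals can differ severalfold.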